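When knockout and normal mice show the same B cell response, it is tempting to declare the gene irrelevant to competition between those cells. But an antigen crowded with one chemical group favours cells recognising that group so heavily that they can hardly gain further. Thinning the coating lets the gene's influence show.

An unchanged signal also misleads in screens for blockers of bacterial secretion. A reporter that fades when secretion fails overlooks moderate inhibitors, probably because the secretion that remains is enough to keep it on. The mechanisms differ, but each measurement sits on the flat part of a response curve.

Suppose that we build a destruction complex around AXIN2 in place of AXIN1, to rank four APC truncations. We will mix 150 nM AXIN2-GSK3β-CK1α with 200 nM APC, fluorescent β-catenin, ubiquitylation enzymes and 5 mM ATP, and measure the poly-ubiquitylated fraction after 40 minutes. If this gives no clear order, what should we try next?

Every enzyme here runs at full strength, and a strongly driven process can flatten differences among its regulators. The scaffold's kinases resemble the crowded antigen, while a truncation, like a moderate inhibitor, removes too little activity to register. We might wrongly decide that AXIN2 is indifferent to APC's length.

Analogy suggests using less kinase, but that remedy is unproven. What works for AXIN1, which also drives enough ubiquitylation alone to blur APC variants, is partial GSK3 inhibition. About 5 µM CHIR-99021 at 5 mM ATP gives roughly sixfold APC stimulation at 30 minutes.

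To learn whether AXIN2 behaves likewise, test wild-type APC and no APC across 0 to 20 µM inhibitor with matched DMSO, sampling at 15, 30 and 60 minutes. If it does, a high baseline should fall and the ratio widen. Choose the widest ratio with a measurable baseline and substrate remaining, then run every truncation and both references under that one condition.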